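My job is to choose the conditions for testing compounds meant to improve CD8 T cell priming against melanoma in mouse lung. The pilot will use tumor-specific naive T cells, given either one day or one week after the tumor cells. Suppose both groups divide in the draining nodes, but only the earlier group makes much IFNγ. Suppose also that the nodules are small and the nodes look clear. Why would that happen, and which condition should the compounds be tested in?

This would fit a known pattern. Established lung melanoma nodules can provide enough antigen to activate naive CD8 T cells while few of those cells become IFNγ producers in the node. Neither nodal invasion nor progressive growth is required, and a next-day transfer can hide the defect.

The reason is unsettled. Dying cells from the injection may stimulate antigen-presenting cells and make the early response artificial. Or older tumors may send suppressive factors to the node. I cannot choose compounds as though either explanation were proven. Results also vary between labs, so I need to confirm the pattern here.

1. I will inject 4 × 10^5 tumor cells intravenously and transfer 2 × 10^6 dye-labeled T cells on day 1, 7 or 14, including unchallenged recipients.
2. I will run a noninvasive line alongside, because an aggressive line can reach the nodes between days 7 and 14, during my assay. The lines may differ in other ways too.
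3. I will stain for CD69 at 24 hours. In parallel mice, five days after transfer, I will measure division and IFNγ, following five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide.
4. I will check IL-4, IL-5, IL-9, IL-10 and IL-17 for alternative differentiation.
5. I will screen nodes by Trp2 quantitative PCR relative to Gapdh, setting a background threshold and spiking 1, 10, 100 and 1,000 tumor cells into about 10^6 node cells. Detection is reliable at about ten cells, so a negative cannot exclude fewer. I will confirm by three-day culture.

The timing matters most, since testing only at day 1 could leave a useful compound with no defect to correct. If day 7 cells again divide but make little IFNγ in tumor-free nodes, I will test the compounds at day 7 and keep day 1 as the positive control.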